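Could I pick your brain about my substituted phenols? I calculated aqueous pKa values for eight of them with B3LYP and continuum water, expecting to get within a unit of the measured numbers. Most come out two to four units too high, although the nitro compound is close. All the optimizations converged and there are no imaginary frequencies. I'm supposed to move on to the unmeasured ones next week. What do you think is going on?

Most likely the continuum is undersolvating your phenoxides because it misses hydrogen bonds to the charged oxygen. A nitro group delocalizes that charge, so it suffers least. Missing diffuse functions give a similar pattern, so if yours lacks them, try the 6-311+G(d,p) basis first.

Plot measured against calculated pKa for all eight. If the line is good, with leave-one-out errors below a unit, use it to predict similar unknowns. This beats a constant correction because your error varies with acidity. Add a cyanophenol or two so the nitro compound doesn't dictate the slope.

If the plot is scattered, check the OH orientation in any ortho compounds, then use SMD with two or three explicit waters around the oxygen in both forms. Test that on phenol and the nitro compound before rerunning everything.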